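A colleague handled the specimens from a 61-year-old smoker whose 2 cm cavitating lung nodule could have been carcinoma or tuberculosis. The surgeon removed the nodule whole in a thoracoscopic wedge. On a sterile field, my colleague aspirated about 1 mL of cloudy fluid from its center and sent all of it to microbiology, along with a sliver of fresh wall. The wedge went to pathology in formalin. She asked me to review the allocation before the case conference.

Her allocation was right. Sending a whole aspirate to microbiology can cost a cancer diagnosis when the only tissue comes from needle cores. Those narrow samples can fail or pass beside the tumor, while suction through the introducer may collect malignant cells they left behind. In that setting, part of the aspirate belongs in formalin for a cell block.

Here the nodule was removed whole. The pathologist has the cavity wall from which any tumor cells in the fluid would have come, and can examine all of it. There is no needle sampling gap for a cell block to fill, and the small volume of fluid is best spent on finding an organism. The workup should continue as usual.

1. Confirm that the fluid and fresh tissue arrived sterile and unfixed, and that both laboratories know tuberculosis is possible.
2. Request mycobacterial and fungal cultures together with tuberculosis PCR, since culture and PCR can each detect cases the other misses. Include aerobic and anaerobic cultures if bacterial infection is suspected. Let microbiology set priorities if the volume runs short.
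3. Have the wedge fixed thoroughly in 10% formalin and its margin assessed. A nodule this small can be embedded entirely, which matters because tumor may occupy only part of an inflamed wall.
4. Ask for acid-fast and fungal stains alongside routine sections. They sometimes reveal organisms that fail to grow.
5. Read the reports together. Infection and cancer can coexist, so histology should be completed even if PCR comes back positive first. Negative microbiology does not exclude infection, and mycobacterial cultures need about six to eight weeks before being called negative.

She can present the case with the specimens allocated as they are, noting which cultures are still pending.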